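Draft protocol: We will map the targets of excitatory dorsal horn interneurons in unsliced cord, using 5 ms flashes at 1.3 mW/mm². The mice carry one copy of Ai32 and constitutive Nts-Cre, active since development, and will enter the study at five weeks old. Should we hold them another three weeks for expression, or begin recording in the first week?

Comments: Recording soon after enrolment would matter if enrolment also started production of the protein you depend on, because a newly activated gene takes time to supply a working amount. After tamoxifen induction, Ai32 can need about three weeks before light fires a neuron, probably because opsin builds up slowly, and earlier maps miss real connections.

These mice have no such starting point. Cre has been active since development, so the waiting period doesn't apply. Take the second option, with the ordinary steps for any optical map.

1. Begin recording in the first week.
2. Measure spike probability in labelled cells to choose a rate. In this preparation, Nts-Cre cells follow 0.1 Hz but often fail at 2 Hz.
3. Map with ten 5 ms pulses at 0.1 Hz, looking for short, invariant latencies.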